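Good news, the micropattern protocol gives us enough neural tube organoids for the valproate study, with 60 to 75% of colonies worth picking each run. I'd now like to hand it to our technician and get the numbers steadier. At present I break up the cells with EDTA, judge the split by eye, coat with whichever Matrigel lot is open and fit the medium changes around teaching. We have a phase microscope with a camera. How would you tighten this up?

I'd fix seeding first, because starting density strongly affects colony shape and is hard to teach by eye. Your yield is already workable, so keep the induction recipe.

1. Count the cells. Harvest at 70 to 80% confluence on a fixed day after passage. Use Accutase with 10 µM Y-27632 for seeding, and fix the washout time. If single cells pattern worse, keep timed EDTA and count a fully dissociated aliquot.
2. Choose one density. Measure your usual input, then compare 0.75, 1 and 1.25 times that.
3. Reserve one tested Matrigel lot. Freeze single-use aliquots and standardize protein concentration, coating time and temperature.
4. Feed every 24 hours, within about an hour, at a time your technician can keep.
5. Bank enough cells for the study and stay within about ten passages of thawing.
6. Photograph the same positions before induction and at picking. Make a picture guide of acceptable colonies and agree on a starting coverage. If you pick central protrusions after SB431542 and CHIR99021, induce when islands are at least half covered but still show bare matrix, since full ones tend to form domes. Other protocols may need confluence, so check which coverage gives your best colonies.
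7. Do two or three runs side by side, scoring independently and logging counts, lots and yield.

For valproate, put vehicle and every dose in each run, score blind and treat runs as your replicates. If dosing starts before picking, score all colonies, since selecting good ones could hide the effect. If it starts afterward, randomize the picked colonies.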